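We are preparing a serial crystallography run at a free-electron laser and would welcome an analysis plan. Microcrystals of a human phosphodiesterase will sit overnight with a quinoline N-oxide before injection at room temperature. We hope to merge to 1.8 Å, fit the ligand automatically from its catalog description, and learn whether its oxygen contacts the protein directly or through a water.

A merged dataset describes whichever species the crystals hold, and that need not be the one in the catalog. A quinoline N-oxide bound to bacterial IMP dehydrogenase can have its oxygen on a ring carbon in cryogenic synchrotron data. That doesn't establish the same behavior in your experiment, but it warrants a check. Short pulses are no guarantee, because the isomer could form before any X-rays arrive. Automatic fitting would then give you a clean-looking ligand with the crucial oxygen roughly 2.5 Å off.

1. Above all, stop the pipeline before it places ligand or waters in the site, and inspect the difference map yourself. For a model that already contains ligand, compute a simulated-annealing omit map.
2. Establish the pose from the ring envelope and substituents, testing the reversed orientation too.
3. Accept the N-oxide when the oxygen peak is attached to nitrogen. Read a peak 1.2–1.4 Å from an adjacent carbon as migration, and treat a missing peak as unresolved.
4. If migration is a contender, run both isomers through the same refinement with separate dictionaries, targeting about 1.30 Å for N–O and 1.24 Å for quinolone C=O. Weigh the surrounding difference peaks, each oxygen's B-factor and the available hydrogen bonds. R-free is too coarse for this choice.
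5. Assign direct or water-mediated contacts only afterward. Those of a shifted oxygen should not be offered as reasons for the N-oxide's potency.
6. Hold back some unexposed slurry. If the oxygen has shifted and you need the intact complex, wash those crystals and compare them with fresh stock by HPLC, as intact mass will not distinguish the two. The isomer's presence demonstrates formation without X-rays. Finding solely N-oxide suggests the beam and makes reduced dose worth trying first.

Should the density fit both equally well, retain the catalog compound and flag the ambiguity. Otherwise, submit the isomer it favors, listing the incubated and modeled compounds separately in your methods.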